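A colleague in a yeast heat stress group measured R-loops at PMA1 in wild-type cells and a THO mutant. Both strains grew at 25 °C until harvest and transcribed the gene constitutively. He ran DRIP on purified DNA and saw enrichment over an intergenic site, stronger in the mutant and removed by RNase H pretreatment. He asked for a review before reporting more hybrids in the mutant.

Signals like these come from hybrids that have stayed intact through DNA preparation. That requirement becomes a concern for genes switched on minutes before harvest, whose hybrids can go undetected, probably through instability, and are better sought by crosslinking tagged RNase H1 in cells. Here the temperature never changed and PMA1 was transcribed throughout. Its hybrids evidently survived, and their sensitivity to RNase H supports their identity. DRIP suits this question, and he should report the difference as planned, with the usual replicate variation.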